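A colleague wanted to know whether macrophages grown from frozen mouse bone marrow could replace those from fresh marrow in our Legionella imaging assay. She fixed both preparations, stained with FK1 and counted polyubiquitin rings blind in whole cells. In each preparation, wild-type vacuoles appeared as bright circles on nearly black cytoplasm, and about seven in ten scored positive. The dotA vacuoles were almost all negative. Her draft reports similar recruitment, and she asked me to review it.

Her analysis stands. Ring counts mislead when bright cytosolic polyubiquitin conceals the rims, but both her preparations have dark cytoplasm and clearly separated controls. Intact marrow-derived macrophages, like U937 cells, typically yield about 55–80% positives, and hers fit. She should report the replicate percentages as planned. Labs have had differing experiences with masking, notably in U937, so she should recheck wild type against dotA whenever she changes cells. She would need to stain vacuoles from a postnuclear supernatant only if cytosolic staining drowned out the positive control.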